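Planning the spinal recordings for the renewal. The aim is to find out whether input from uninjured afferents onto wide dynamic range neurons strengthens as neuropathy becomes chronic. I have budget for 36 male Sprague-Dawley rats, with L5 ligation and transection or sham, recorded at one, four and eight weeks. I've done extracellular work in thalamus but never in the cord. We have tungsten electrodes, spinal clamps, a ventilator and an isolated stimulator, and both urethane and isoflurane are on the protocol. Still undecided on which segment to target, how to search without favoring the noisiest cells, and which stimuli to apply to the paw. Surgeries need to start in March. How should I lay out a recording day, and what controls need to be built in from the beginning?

I'd target L4, where the spared afferents enter, with six rats per group per time point. Use urethane (about 1.2 to 1.5 g/kg IP) for stability. Isoflurane is easier to titrate but dampens windup.

1. Confirm hypersensitivity the day before. Allow two hours for ventilation, carotid cannulation and a T13 to L1 laminectomy. Clamp, open the dura and cover with warm oil.
2. Hold 37°C, end-tidal CO2 near 4% and mean pressure above 80 mmHg. Agar helps with pulsation.
3. Search fixed medial tracks, 500 to 1,000 µm deep, using gentle tapping. Accept every isolated unit that responds increasingly from brush to pinch, regardless of background firing.
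4. Record five minutes of background, map the field, then apply brush, von Frey (1 to 26 g), acetone and pinch.
5. Measure electrical A and C fiber thresholds and recruitment curves through paw needles, then windup (16 pulses, 2 ms, 0.5 Hz, three times C threshold).
6. Aim for two to four cells, lesion the last site and verify the ligation, checking its ventral side for regrowth.

L5 axons can bypass the ligature and reach the paw by three to four weeks, mimicking stronger spared input. Recut the stump and any regrowth before recording, cutting L5 in shams too, and confirm that sciatic stimulation no longer activates the L5 root. This also removes spontaneous L5 firing and may alter cord excitability, so compare one cell before and after.

Use age-matched shams, randomized order and blinded sorting, and nest cells within rats. Since greater firing could reflect postsynaptic excitability, add evoked field potentials against the L4 root volley to estimate input strength.

Practice on a few spare rats before March. If those come from your 36, drop week four.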